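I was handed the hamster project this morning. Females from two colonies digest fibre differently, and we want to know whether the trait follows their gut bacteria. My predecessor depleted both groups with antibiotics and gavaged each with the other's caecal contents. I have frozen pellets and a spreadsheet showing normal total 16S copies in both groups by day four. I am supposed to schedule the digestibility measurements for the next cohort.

Counts like these arise whenever bacteria refill a gut, including the animal's own survivors, so I cannot yet claim a swap. I need to sequence for donor and native variants against untreated and antibiotics-only controls. One direction could fail while the other works, so I'll pilot both for four weeks. Depleted Jackson mice resemble Taconic donors after roughly a day caged together, versus a week after gavage, but hamsters may differ and ours would fight. I'll gavage on two consecutive days, wait at least a week and verify composition before measuring digestion.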